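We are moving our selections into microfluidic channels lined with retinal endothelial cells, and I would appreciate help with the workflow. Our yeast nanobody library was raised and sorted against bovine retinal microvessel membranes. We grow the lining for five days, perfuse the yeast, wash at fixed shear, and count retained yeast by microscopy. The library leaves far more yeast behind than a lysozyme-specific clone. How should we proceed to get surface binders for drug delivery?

Put a channel of decellularized retinal endothelial matrix ahead of the live channel in the first round and every later one. Microvessel membranes can bring matrix into both immunization and sorting, and your lining has five days to deposit its own. Much of the retention could therefore be matrix binding, which neither shear nor the lysozyme clone identifies. A collagen-coated channel would present too few of those antigens.

1. Culture the same cells in spare channels for about a week. Remove them without enzymes, using 0.5% Triton X-100 with 20 mM ammonium hydroxide, then flush thoroughly and check that matrix stays attached.
2. Block both channels with 1% BSA in PBS, and work at 4°C.
3. Give the yeast ample contact with the matrix, then send the effluent and two washes over live cells.
4. Wash both channels alike and calculate the retained fraction of each channel's own input. Regrow only yeast from the live channel.
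5. Repeat until the live-channel fraction far exceeds both the matrix fraction and the control clone's retention.

The size of the benefit under flow is uncertain, so verify single clones in both channels and as soluble proteins on live cells.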